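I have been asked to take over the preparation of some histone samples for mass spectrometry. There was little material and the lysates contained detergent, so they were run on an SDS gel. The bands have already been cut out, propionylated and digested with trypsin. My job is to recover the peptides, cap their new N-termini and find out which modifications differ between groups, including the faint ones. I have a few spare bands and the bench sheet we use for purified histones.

The sheet calls for 3 µl of 1% phenyl isocyanate (PIC) for an hour, but it was written for digests made in solution. Mine are coming out of gel, where that dose leaves an appreciable share unlabeled. Each peptide would split into two signals, and I could lose the faint marks. I cannot count on extra time alone, so I need **a 5% stock as well as a 90-minute incubation**.

I will take the spare bands through first.

1. I will extract with 50% and then 100% acetonitrile, leaving out formic acid because it impairs labeling.
2. I will concentrate to under 3 µl, make up to 9 µl with water, and add 1 µl of 1 M triethylammonium bicarbonate for pH 8.5.
3. PIC is toxic to inhale, so I will work in the hood, freshly mixing 5 µl with 95 µl of acetonitrile.
4. Each tube gets 3 µl, giving about 105 mM, and spends 90 minutes at 37 °C.
5. I will add 8 µl of 1% trifluoroacetic acid, dilute the acetonitrile and desalt.
6. The products are more hydrophobic, so my first gradient will be 10–45% B over 50 minutes, with B being 80% acetonitrile and 0.1% formic acid.

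These conditions come from just one laboratory, so I want my own check. I must search N-terminal PIC (+119.0371 Da) as variable, since fixing it would hide failures. For several abundant peptides, I will calculate labeled area divided by labeled plus unlabeled area. That is only a comparative index, because the forms ionize differently and short unlabeled peptides can go unseen. If much stays unlabeled, I will check pH and freshness, then change concentration and time separately.

I should also ask for the cell counts. About 1,000 cells can give many common marks, but full coverage of the H3K27/K36 peptide takes roughly 100,000.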